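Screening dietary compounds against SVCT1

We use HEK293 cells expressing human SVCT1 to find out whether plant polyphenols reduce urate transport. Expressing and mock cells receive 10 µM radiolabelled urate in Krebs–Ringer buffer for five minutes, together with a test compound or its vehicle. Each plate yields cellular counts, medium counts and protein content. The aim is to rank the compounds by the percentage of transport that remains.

Run the screen at pH 7.4 and compare each compound with vehicle. A change of buffer becomes useful when you need millimolar urate to approach saturation, because that much dissolves poorly at neutral pH. SVCT1 keeps roughly full activity for five minutes at pH 10, so those curves can be run there after a tracer check. This screen uses only 10 µM, which stays dissolved in ordinary buffer.

1. Check the pH after adding each compound, since acidification lowers SVCT1 activity and could resemble inhibition.
2. Match sodium and solvent across wells, because either can affect uptake.
3. Confirm that uptake is linear through five minutes, so that counts represent initial rates.
4. Divide counts per milligram of protein per minute by counts per microlitre of medium. This gives clearance, corrected for cell amount and dose.
5. Subtract the clearance of identically treated mock cells to remove background transport.
6. Divide net clearance with compound by net clearance with vehicle, multiply by 100 and rank. Check cell integrity for any hits, because leaky cells also retain less label.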